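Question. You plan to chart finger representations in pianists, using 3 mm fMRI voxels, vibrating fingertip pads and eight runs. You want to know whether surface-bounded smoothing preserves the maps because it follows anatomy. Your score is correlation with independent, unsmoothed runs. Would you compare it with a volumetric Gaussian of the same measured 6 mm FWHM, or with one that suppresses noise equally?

Model answer. A high score can be earned here by doing the job well or by hardly doing it. Whenever both count as success, the side more prone to the second looks more skilful. Memory tests have this flaw when rejecting a lookalike picture counts as noticing a change, since forgetting the original produces the same response.

Fine finger maps are easily blurred. At 3 mm, the bounded smoother has few connected neighbours, and averages fewer voxels than the Gaussian despite their identical measured FWHM. It could therefore preserve more detail, and anatomy would wrongly get all the credit.

I would choose equal noise suppression. On each pianist's grid and graph, I would smooth many unit-variance white noise volumes and calculate N = 1/output variance. I would pick the narrower Gaussian with the same median gray matter N, check real residual variance, and include no smoothing as a baseline. If the two matched methods score alike, the amount of averaging suffices to explain any gap at equal FWHM.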